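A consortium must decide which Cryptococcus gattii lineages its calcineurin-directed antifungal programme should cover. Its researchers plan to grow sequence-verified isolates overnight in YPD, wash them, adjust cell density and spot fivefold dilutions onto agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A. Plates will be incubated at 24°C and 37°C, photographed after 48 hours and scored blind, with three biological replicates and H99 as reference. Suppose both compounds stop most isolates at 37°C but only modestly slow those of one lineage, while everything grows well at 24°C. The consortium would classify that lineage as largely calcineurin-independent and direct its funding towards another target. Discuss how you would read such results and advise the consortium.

The plates measure whether growth at one temperature withstands two inhibitors, whereas the funding decision depends on whether the fungus needs calcineurin to cause disease. Several things could separate the two.

General drug toxicity is an unlikely explanation, since everything grows at 24°C. Inactive compounds are equally unlikely because most isolates stop at 37°C, and adjusted inocula with serial dilutions make density artefacts improbable. FK506 acts through FKBP12 and cyclosporin A through cyclophilin A, so a defect in one binding protein would not explain tolerance of both. Reduced uptake or greater efflux remains possible, however, and verified sequences do not establish that calcineurin was fully inhibited.

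The larger concern is that calcineurin supports growth under stress, and lineages can differ in how stressful they find 37°C. A lineage with more thermal headroom might grow reasonably well without calcineurin at that temperature yet fail at 38°C or 39°C. The modest slowing is compatible with this, and H99, which belongs to a different species, cannot calibrate that threshold. Infection also imposes membrane, cell wall and ionic stresses that rich agar scarcely reproduces. Even complete inhibition with continued growth on these plates could therefore coexist with a strong requirement for calcineurin in the host.

The result should be read as reduced inhibitor sensitivity at 37°C on this medium, and there is a substantial risk that calling it independence would discard a treatable lineage. Run the screen, but keep that lineage in the programme pending two additions. First, extend the plates to 38°C and 39°C with matched vehicle controls. Second, compare calcineurin deletion mutants with parental and complemented strains from that lineage, for both heat tolerance and virulence in an infection model. Redirecting funds would be justified mainly if the mutants remained virulent.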